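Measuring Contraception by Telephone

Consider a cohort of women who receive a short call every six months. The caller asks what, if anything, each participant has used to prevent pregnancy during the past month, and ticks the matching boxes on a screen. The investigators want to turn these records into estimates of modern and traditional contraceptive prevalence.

A quick tally would probably understate modern use as well as traditional use, because participants never hear the options. Even reported implant and injectable use can double in some populations once these are named.

Callers should describe each remaining method to every participant and log additions separately. Subtract weighted spontaneous prevalence from prevalence after prompting. Counting every method, modern gains can match traditional gains. Counting only each woman's most effective method, expect them to be larger. Because published findings vary and overreporting is possible, try this on a subsample first, requesting insertion and injection dates.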